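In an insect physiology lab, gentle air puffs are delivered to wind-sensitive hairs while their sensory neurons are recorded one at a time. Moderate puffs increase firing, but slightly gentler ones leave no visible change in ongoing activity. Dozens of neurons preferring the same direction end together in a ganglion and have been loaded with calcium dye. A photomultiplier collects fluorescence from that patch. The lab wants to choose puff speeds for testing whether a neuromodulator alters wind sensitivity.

The photomultiplier adds light from N terminals, so its threshold need not match that of one axon, or of a few averaged recordings.

Let each axon gain Δr in firing rate, with trial-to-trial standard deviation σ. If fluorescence follows firing, the population mean retains Δr while its independent variance falls to σ²/N. Ideally, then, d′ = Δr√N/σ. Adding pairwise correlation ρ and optical noise s, expressed in rate units, gives

d′ = Δr / √[σ²(1 + (N − 1)ρ)/N + s²].

Sixty-four independent axons could thus improve detection eightfold, although large ρ or s would erase most of that.

Estimate Δr from the speed-response curve within the electrode confidence limits, measure σ, and include the apparently ineffective puffs. Average the patch's ΔF/F over repeats within each animal, requiring signals above sham that increase with speed. This extrapolates from limited olfactory evidence, so locate the threshold empirically.

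Finally, a neuromodulator could change calcium entry per spike, breaking our starting assumption. Obtain spike speed-response curves with and without it before reading fluorescence as receptor sensitivity.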